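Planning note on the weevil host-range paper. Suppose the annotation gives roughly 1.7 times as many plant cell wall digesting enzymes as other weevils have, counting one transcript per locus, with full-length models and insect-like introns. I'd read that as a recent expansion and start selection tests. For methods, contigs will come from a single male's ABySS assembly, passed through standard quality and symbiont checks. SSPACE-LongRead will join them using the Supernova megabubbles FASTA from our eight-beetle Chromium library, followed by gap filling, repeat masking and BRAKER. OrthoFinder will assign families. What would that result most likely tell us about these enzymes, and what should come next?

What could give me extra loci with intact models? Bacterial contamination is one route, but the symbiont checks and insect-like introns make it small. Isoforms are already collapsed. Split genes would not be full length. One male's two haplotypes could leave some duplicate contigs, so that stays possible.

What happens at scaffolding? The Supernova sequences come from eight beetles, so they draw on up to sixteen haplotypes. Supernova expects one diploid individual. Its megabubbles output also writes alternative arms as separate records. The same region can therefore appear several times in the guide.

Does that matter if the guide only joins contigs? I think it can. SSPACE-LongRead orders the ABySS contigs by their matches and leaves gaps between them. Allelic contigs can follow different guide records into parallel scaffolds, or land side by side as apparent tandem copies. Even the pieces of one locus can be shared out among scaffolds. Gap filling can then rebuild the missing sequence in each, from the same reads. Short allelic fragments become complete genes. BRAKER would annotate both, and OrthoFinder would call them recent paralogs. They would have perfectly good introns.

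Could the expansion be real? Yes, these families do vary among weevils. But 1.7 times is also what widespread retention of two alleles would give. Selection tests would then treat polymorphism as divergence between copies.

My reading is that assembly duplication is more likely than a recent expansion, though I can't be sure from the count. Next I would map the single male's reads back and compare depth at these loci with single-copy autosomal genes that assembled once. Copies near half depth, with matching flanks, point to alleles. I would also check whether conserved single-copy genes are similarly duplicated. Hold the selection tests, and run them only on copies that keep full depth.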